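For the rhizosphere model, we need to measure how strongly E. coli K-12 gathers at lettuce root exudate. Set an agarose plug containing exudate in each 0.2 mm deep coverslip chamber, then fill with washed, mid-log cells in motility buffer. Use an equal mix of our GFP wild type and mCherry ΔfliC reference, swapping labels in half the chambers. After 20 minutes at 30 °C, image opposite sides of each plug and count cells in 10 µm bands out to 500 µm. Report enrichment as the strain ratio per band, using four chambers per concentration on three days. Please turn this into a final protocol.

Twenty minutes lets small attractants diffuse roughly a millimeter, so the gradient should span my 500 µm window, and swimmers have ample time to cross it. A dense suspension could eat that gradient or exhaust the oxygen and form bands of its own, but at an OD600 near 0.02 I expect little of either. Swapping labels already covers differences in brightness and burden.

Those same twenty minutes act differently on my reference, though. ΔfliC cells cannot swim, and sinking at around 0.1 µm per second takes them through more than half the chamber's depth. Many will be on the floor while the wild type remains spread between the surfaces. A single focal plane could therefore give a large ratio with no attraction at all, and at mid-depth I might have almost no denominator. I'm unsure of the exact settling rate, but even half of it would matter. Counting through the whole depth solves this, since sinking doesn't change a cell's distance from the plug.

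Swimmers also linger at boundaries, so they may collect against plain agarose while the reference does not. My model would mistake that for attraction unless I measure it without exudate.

Having worried about losing my denominator at mid-depth, I should ask whether it could also vanish near the plug. Any space that filling misses would soon gain swimmers but stay free of ΔfliC. Thought alone can't establish that such a space exists. It has been found experimentally that non-swimmers can be nearly missing beside the gel, though the evidence is limited and the cause untested. That would mimic strong attraction. Raw ΔfliC counts at buffer plugs will reveal any gap, and I'll keep that strain out of the enrichment calculation.

I'll cast exudate and buffer-only plugs, four chambers per condition on each of three days. All get the washed, mid-log mixture at OD600 0.02, with labels swapped in half. After 20 minutes at 30 °C, I'll take floor-to-ceiling stacks on opposite sides, counting 10 µm bands to 500 µm from the agarose itself. I'll report wild-type density around exudate relative to wild-type density around buffer, band by band, with days as replicates.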